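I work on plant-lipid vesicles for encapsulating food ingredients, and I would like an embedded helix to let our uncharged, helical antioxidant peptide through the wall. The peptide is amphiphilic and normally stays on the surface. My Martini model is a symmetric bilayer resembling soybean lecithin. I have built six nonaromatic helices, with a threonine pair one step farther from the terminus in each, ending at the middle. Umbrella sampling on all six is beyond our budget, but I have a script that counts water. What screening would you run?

Extend your script to count lipid tails at the center of the bilayer, since that count should drive your decision. As a polar pair moves inward, water penetration rises and then falls, yet the crossing barrier generally continues to drop. A pair at the midplane leaves fewer tails in the peptide's path without attracting water, so your present script would undervalue it.

Start by simulating the six helices and a polyleucine reference separately, without the peptide, in identical bilayers. Run replicas for at least a microsecond, and eliminate designs that leave the transmembrane state.

Next, center a cylinder of radius 2.0 nm on the helix, extending just 0.5 nm to either side of the midplane, and average the tail beads inside. The reference mean minus the design mean is the dry disruption.

For water, use a radius of 2.5 nm, extending 2.0 nm to either side. The design mean minus the reference mean is the wet disruption. Examine the two leaflets separately wherever the threonines are off center.

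Plot both quantities against threonine depth with replica errors, as the counts may be only a few percent apart. Shortlist by dry disruption and settle close calls with wet disruption. If neither resolves the order, go deeper. Low hydration is never grounds for removing the central design.

Spend your umbrella sampling on that shortlist, with the wettest helix as a contrast. If the budget is tight, compare the peptide's free energy in its transmembrane and adsorbed states. That difference tracks the barrier provided you keep the same peptide.

Do not skip this check. Other groups have had mixed results, and the ranking rests on narrow simulation evidence that may not extend to lecithin. Vary the cutoffs to see whether your order survives, and remember that neither count detects direct attraction between helix and peptide.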